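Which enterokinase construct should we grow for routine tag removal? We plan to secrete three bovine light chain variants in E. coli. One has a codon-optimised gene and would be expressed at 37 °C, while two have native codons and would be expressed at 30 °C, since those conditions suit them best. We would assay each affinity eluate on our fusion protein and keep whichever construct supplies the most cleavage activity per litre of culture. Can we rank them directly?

Yes, you can rank them directly.

Differences in codons and temperature become a problem when someone wants to say that a mutation changed the enzyme's kinetics. Preparations of this hard-to-fold, disulphide-rich protein made in different ways can differ severalfold in apparent kcat, even after active-site affinity purification. A claim about a mutation therefore needs matched production and independent preparations.

Your choice rests on activity per litre. You are selecting a protein, a gene and a growth condition together, and an advantage is useful whichever of them supplies it. Forcing all three constructs to use one temperature could hide your most productive option.

Grow each under its best condition and purify it as you would for routine use. Assay the eluates with the same fusion protein concentration, buffer and temperature, using dilutions at which the rate is proportional to the enzyme added. Multiply the activity per millilitre by the eluate volume in millilitres, then divide by the litres of culture harvested. Keep the construct and condition that give the highest figure.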